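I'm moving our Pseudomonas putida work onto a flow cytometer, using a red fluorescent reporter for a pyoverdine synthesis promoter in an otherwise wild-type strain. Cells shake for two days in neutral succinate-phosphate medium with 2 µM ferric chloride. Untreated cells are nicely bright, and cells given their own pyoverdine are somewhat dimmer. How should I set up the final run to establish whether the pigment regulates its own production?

Your bright controls are probably iron-limited. Pyoverdine supplies iron, so dimming can conceal induction. Start with iron-free medium, add pyoverdine or buffer, and then add freshly dissolved, filtered ferrous sulfate to 2 µM. That order allows binding before precipitation. Even in air, this salt can hold synthesis down for two days with no chelator. Keep a ferric set alongside, and compare median fluorescence within each salt, since the effect may change direction. Evidence across strains is lacking, so verify that untreated ferrous cells grow and stay dim, titrating iron if necessary.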